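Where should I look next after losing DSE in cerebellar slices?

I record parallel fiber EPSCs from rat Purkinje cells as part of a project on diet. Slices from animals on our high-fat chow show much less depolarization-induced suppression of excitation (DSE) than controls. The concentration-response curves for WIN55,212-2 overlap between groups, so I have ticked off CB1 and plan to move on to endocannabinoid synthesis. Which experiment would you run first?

Best answer: Stay with CB1 a little longer. WIN is so efficacious that even its EC50 can survive a functional loss that nearly eliminates DSE, probably because it needs few receptors. Partial agonists need most of them and falter sooner.

In both diet groups, build curves for 2-AG (start at 0.1–10 µM and extend to a plateau) and the partial agonist THC (about 0.01–1 µM). Supplying 2-AG takes synthesis out of the question. Stimulate at 0.1 Hz, ideally for WIN too, since faster rates weaken partial agonist inhibition. Calculate percent inhibition as 100 × (1 − drug amplitude/baseline amplitude), then compare EC50s and maxima from logistic fits.

If both drugs work less well, CB1 signaling is impaired, though that does not establish fewer receptors. Repeat a submaximal 2-AG concentration in 1 µM JZL184, which should prolong DSE. A remaining deficit argues against faster breakdown. Turn to supply if all three agonists behave normally.

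This advice rests on limited culture work, and labs report mixed results, so check the working ranges and the pattern in your slices.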